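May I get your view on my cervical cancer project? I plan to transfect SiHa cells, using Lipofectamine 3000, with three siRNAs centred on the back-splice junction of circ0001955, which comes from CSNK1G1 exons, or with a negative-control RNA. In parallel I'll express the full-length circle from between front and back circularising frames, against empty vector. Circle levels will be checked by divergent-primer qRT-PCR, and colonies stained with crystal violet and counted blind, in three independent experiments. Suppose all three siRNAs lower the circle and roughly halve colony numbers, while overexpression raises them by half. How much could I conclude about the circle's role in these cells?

Let's start with what we are counting. A colony means that a cell survived transfection, attached and kept dividing. If the circle did nothing, we would need something else to lower that count with the siRNAs and raise it with the plasmid.

On the knockdown side, we could be hitting linear CSNK1G1 or unrelated transcripts. Each half of the junction exists in the host mRNA, but a centred siRNA matches only about ten consecutive bases there, generally too few for efficient cleavage. The three siRNAs necessarily overlap, so they are not fully independent, although shifting them changes their seeds. For off-target effects to explain the result, all three would have to cause a similar, substantial growth defect absent from the control. That is possible, but less likely than an effect through their shared target.

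On the overexpression side, circularising vectors also make linear precursors and sometimes concatemers, and divergent primers can detect the junction in a concatemer. So we could overestimate how much circle we made. But these by-products would also have to increase colonies by half, whereas the burden of extra expression would more usually reduce them. The insert does not supply the full-length kinase either. Lipid toxicity is shared with the matched controls.

With an inactive circle, we would thus expect no change or inconsistent toxicity. Getting your reciprocal pattern would take two separate artefacts that happen to point the right way.

We can reasonably conclude that circ0001955 promotes colony formation in SiHa cells under these conditions. Measuring linear CSNK1G1 in both arms and confirming RNase R resistance of the expressed product would tighten the attribution, and rescue with an siRNA-resistant circle would strengthen it further. We could not yet say whether the effect is on proliferation, survival or attachment, what the mechanism is, or whether it holds in tumours.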